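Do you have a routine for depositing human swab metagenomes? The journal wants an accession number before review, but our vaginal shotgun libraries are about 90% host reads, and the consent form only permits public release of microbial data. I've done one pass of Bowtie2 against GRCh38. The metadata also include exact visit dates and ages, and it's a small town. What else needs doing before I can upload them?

You need a second host removal pass and coarser metadata before uploading, since one GRCh38 pass can leave identifiable human reads.

Trim with fastp, dropping reads under 50 bases, then run Bowtie2 with --very-sensitive-local against T2T-CHM13v2.0, which includes Y and so helps catch partner DNA. Keep only pairs with both mates unmapped, using samtools view -f 12 -F 256, because --un-conc lets human reads through. Follow with NCBI's Human Read Removal Tool. Check with Kraken2 using a database containing human, remove remaining human pairs, and confirm that the microbial profiles have barely changed.

Replace participant and sample IDs with random codes, including in filenames and read headers, and keep the key offline. Convert dates to days since enrolment, use ten-year age bands, and give only collection year and country. Merge rare combinations, keep sensitive clinical variables under a data access agreement, and have your ethics or privacy officer confirm that the release fits the consent. EGA or dbGaP is an option for fuller data only if the consent allows controlled sharing.

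Register the BioProject today, as you can get that accession before uploading reads. Then submit only the cleaned files to SRA under embargo, and ask whether the journal will accept a reviewer metadata link.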